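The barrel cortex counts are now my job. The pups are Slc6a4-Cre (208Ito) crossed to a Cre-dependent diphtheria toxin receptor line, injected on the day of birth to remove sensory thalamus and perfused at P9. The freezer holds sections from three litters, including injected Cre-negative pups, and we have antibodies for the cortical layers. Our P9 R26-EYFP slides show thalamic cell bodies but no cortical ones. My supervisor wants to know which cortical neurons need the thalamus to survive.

I should map the reporter at P0 and follow cell death daily before calling any cortical loss thalamus-dependent. This driver weakly labels layer 6 at birth, and the signal is gone about a week later. Nobody knows why it fades, given that recombination is irreversible. Since very little receptor suffices, our blank P9 cortex offers no assurance, and I should be prepared to lose about half of the Tbr1-positive layer 6 neurons.

1. I will section untreated newborn reporter brains through cortex, thalamus and raphe, recording even the weakest label as a possible target.

2. I will collect injected pups daily through P9 and stain for dying cells and microglia. Deep-layer death is likely to crest around P5 to P6 and then quickly settle, so checking just after injection and again at the end could miss it.

3. I will count all layers in cortical strips of one fixed width and report 100 × ablated count / injected Cre-negative littermate count. Layers 2/3 and 5 will be my specificity controls, provided they are unlabeled at P0. I will measure the thalamic nuclei individually as well, because a weakly labeled one such as the dorsal lateral geniculate may be largely spared.

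4. I will arrange electroporation of the receptor into thalamus at embryonic day 11.5, with toxin at birth, to make the intended lesion without this driver.

5. I will pair that with cortical electroporation at the same age to remove layer 6 alone. If layer 4 declines after the thalamic procedure but not the cortical one, I can attribute its deficit to thalamic loss.

The expected size and timing rest on sparse, noisy evidence, so our own series takes precedence. I will describe any layer 6 loss as probably direct, while allowing that lost thalamic connections may contribute.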